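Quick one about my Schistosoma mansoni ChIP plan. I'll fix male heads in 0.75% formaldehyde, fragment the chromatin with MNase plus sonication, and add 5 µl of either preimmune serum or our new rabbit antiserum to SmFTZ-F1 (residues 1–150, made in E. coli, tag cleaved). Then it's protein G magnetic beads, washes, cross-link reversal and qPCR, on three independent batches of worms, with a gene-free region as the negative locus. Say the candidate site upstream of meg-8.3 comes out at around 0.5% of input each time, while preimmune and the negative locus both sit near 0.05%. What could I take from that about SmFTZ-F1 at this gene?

I picture SmFTZ-F1 hopping on and off DNA while the heads are cut and collected. A long wait could change its occupancy, but would more plausibly weaken a real signal than create the same local peak three times. With prompt fixation, formaldehyde traps it within minutes, and it stays tethered through digestion and washing.

Then it meets the antiserum, and I wonder whether another protein could be caught instead. Preimmune serum cannot exclude that, because it lacks the antibodies raised by immunisation. However, an impostor would have to sit on this particular candidate site tenfold more than on the negative locus. Antibodies against E. coli contaminants or abundant cytoplasmic proteins are unlikely to manage that. A related nuclear receptor is more credible if residues 1–150 include conserved zinc-finger sequence, which I would check, but the intended antigen remains the likeliest target.

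I would take the roughly tenfold enrichment as good evidence that SmFTZ-F1 occupies this region, directly or through a partner, in at least some male head cells. That makes meg-8.3 a plausible direct target, without showing activation or repression. Early RNAi knockdown, followed by ChIP and meg-8.3 transcript measurement, would confirm the antiserum's specificity and test regulation.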